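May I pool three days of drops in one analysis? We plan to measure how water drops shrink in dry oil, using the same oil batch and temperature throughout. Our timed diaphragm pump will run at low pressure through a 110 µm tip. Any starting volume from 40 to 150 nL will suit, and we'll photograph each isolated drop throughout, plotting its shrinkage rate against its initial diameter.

Slowly approaching a release threshold can make short deliveries uneven, which matters whenever you need tiny or identical doses. It probably explains why low pressure roughly doubles this injector's minimum, compared with about 25 nL at maximum pressure and 10 ms or less.

Your drops may well be larger or more variable for that reason. However, you accept large drops and measure every one, so an odd shot simply lands elsewhere on your diameter axis. No assumed volume enters the result. Keep your low setting, take each starting diameter from its first photograph, and pool the drops as planned, recording the day as usual.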